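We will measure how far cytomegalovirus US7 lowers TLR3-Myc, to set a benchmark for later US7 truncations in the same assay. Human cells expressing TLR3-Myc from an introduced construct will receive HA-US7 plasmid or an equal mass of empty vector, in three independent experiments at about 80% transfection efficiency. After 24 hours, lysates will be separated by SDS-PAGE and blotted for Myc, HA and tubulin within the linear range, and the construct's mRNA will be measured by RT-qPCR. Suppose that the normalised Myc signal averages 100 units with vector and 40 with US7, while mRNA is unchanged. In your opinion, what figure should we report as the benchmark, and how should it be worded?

Quantitative blotting works best for a protein that extracts consistently and runs as a defined band. TLR3 is glycosylated and can be cleaved in endosomes, so loss of one band could reflect processing. However, it is a single-pass protein that SDS should solubilise well, and 60% of it is unlikely to go missing through extraction alone. Check the whole lane and quantify the same Myc species each time.

A tagged, overexpressed receptor might also be handled differently from native TLR3. That would matter for a claim about the endogenous protein, but your truncations will face the same construct, so it does not weaken the benchmark. Untransfected cells could dilute the effect: if every cell expresses TLR3-Myc and only 80% receive US7, the reduction in those cells would be roughly 75%. That figure rests on assumptions, and the dilution should be similar for the truncations.

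I would report 60%, worded as: "HA-US7 reduced steady-state, tubulin-normalised TLR3-Myc by 60% relative to empty vector (to 40% of control) at 24 hours, with no detectable change in construct mRNA (three independent experiments, about 80% transfection efficiency, uncorrected)." Run full-length US7 alongside each truncation and compare HA levels. Avoid calling the loss degradation, since you have not measured turnover.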